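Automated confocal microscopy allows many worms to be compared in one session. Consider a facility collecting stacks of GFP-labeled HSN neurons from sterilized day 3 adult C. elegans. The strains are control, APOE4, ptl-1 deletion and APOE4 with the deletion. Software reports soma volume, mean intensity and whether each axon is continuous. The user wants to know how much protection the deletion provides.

None of these outputs records where the axon goes. APOE4 axons can remain continuous while acquiring kinks and hooks during adulthood, and the software will pass them as healthy. Meanwhile, the deletion itself makes somas look large and dim without increasing egg-laying failure. Better optics cannot remove that confound.

Orient each coded stack as a lateral view and inspect the roughly 11 µm between soma and vulval muscles. Accept a direct ventral route or an anterior run with one square ventral turn. Flag additional square turns, atypical diagonals near 45° and forward-pointing hooks. Compare flagged fractions by chi-squared test, aiming for 80–100 animals per strain, and trace length as supporting evidence.

Keep blebbing, beading and absence in another column, since their usefulness varies. A dim cell can fall below the software threshold, so look for missing somas with differential interference contrast.

These criteria rest on one laboratory's epifluorescence work. Confirm on your instrument that they order the strains much as internal hatching does in unsterilized siblings, with the deletion alone near control.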